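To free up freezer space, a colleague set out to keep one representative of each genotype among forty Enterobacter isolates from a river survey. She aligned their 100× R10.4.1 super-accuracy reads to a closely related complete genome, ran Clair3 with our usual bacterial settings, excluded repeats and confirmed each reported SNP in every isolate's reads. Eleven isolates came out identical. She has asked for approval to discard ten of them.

Review: Add candidate positions from an independent caller, such as BCFtools, before anything is thrown away. Filter each caller by its own quality distribution and an allele frequency of roughly 0.8. Then repeat the read check across the combined list in all forty isolates, marking a base unknown unless both strands clearly support it.

Her confirmation was careful, but it could only visit sites Clair3 had reported. Our settings include `--haploid_precise`, which removes real SNPs when it misclassifies them as heterozygous. A variant removed from every isolate carrying it never reached her list, so distinct genotypes may appear identical. Simply letting heterozygous calls through would do more harm than good. She should view them in a run without that option and recover only those corroborated by BCFtools and the pileup.

Excluding all repeats may also have hidden differences. She should put back those that long reads place uniquely at typical depth.

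Mapping was a sensible default, though it is not best for every organism, and this repair is itself unproven. Approval should await polished assemblies of the eleven and an Illumina spot check.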